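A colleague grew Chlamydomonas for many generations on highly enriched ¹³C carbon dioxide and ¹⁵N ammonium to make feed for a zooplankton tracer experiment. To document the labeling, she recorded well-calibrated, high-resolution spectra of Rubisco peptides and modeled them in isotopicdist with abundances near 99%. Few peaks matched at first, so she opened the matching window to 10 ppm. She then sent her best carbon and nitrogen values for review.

The fit should be repeated with directly calculated centroids, such as those from emass. With only its abundances altered, isotopicdist can displace nearly fully labeled peptide peaks by over 5 ppm, so the software probably caused the failed matches. Widening the window then allowed incorrect carbon and nitrogen combinations to score well. This behavior is not widely documented, but she can test it by simulating 100% labeling and comparing with a hand sum of exact isotope masses. Once her calculator agrees well within 1 ppm, she should refit both enrichments with a 1 ppm window.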